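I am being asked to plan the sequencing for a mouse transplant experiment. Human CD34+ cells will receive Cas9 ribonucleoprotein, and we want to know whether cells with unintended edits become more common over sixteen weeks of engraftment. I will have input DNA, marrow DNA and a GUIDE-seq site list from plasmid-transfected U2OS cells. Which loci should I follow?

A cell-line GUIDE-seq list can be entirely at background in CD34+ cells while sites found only by prediction carry indels. If I follow that list alone, I could spend sixteen weeks watching unedited loci and overlook the edited ones. I need a homology search too, so I will run COSMID with up to three mismatches in the PAM-proximal 19 bases and merge the lists. I will deep-sequence every site in replicate input samples against same-donor mocks, then carry that whole panel into the marrow samples and compare frequencies.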